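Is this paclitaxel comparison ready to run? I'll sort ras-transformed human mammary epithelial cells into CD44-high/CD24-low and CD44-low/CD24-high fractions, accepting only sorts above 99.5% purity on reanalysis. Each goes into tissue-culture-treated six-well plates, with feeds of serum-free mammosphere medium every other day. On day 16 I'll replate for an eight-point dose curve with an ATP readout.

Best answer: Most people would query the sort, but your purity threshold is stringent enough.

You are, though, relying on an enrichment recipe for upkeep, and in a different culture format. When a condition enriches mainly by eliminating unwanted cells, it offers no assurance that the rest will breed true. Here the unwanted cells are half your experiment. You could lose that arm and report a mixture's IC50 as the stem-like value.

On adherent plastic, mammosphere medium can let these stem-like cells produce epithelial CD44-low/CD24-high cells inside two weeks, while the non-stem fraction fails to survive. The mechanism isn't known and experience elsewhere is mixed, so verify it with a spare well of each.

Move your main cultures to 1:1 DMEM:F12 plus 10% foetal calf serum, EGF (10 ng/mL), insulin (10 µg/mL) and hydrocortisone (0.5 µg/mL). Both phenotypes can last about a month attached in that. Run CD44/CD24 flow against parental cells every week and on day 16. If epithelial islands appear in the stem-like wells, check the medium before re-sorting.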